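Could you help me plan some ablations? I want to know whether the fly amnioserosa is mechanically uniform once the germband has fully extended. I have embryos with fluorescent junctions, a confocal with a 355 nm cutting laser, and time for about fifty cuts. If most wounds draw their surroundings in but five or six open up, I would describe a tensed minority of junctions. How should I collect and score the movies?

In the fully elongated amnioserosa, the surrounding junctions usually move toward a cut, and the occasional movement away goes with cutting the nucleus below. The evidence is correlational, as opposed to a planned comparison of hits and misses, but it should shape your design. With your present embryos, a nuclear hit and a tensed junction could produce the same movie.

First, add a nuclear label in a second colour. Histone-RFP with DE-cad-GFP is a suitable pair. This is the change that matters most. You cannot substitute good aim for it, because many nuclei here extend under adjacent cells and laser damage can reach beyond the focal plane.

Second, record both channels as z-stacks with 0.3 µm spacing, covering the junctions and the nuclei beneath them. Take one stack 0.8 s before firing and another 4.8 s afterwards.

Third, go through the slices at every cut site and write down whether a nucleus was struck. Do this before you decide what the movement means.

Fourth, project the two stacks and compare junction positions. Expect most to shift inward within those five seconds, which indicates compressed surroundings.

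Fifth, run two controls with identical settings. Uncut amnioserosa tells you how far junctions drift unaided. Germband cuts show you the real recoil of tensed junctions.

Finally, divide your outward cases into hits and misses. For the hits, the nuclear damage might cause the movement, or the junction might truly have been stretched over a bulging nucleus. You do not need to settle which, since neither gives you a clean junction measurement. For the misses, nuclear damage is not the explanation, so compare their movement with your two controls.

Set up the two-colour cross before booking the microscope. Base any claim of a tensed minority only on cuts that spare the nucleus and open beyond drift, and report the hits as a separate group.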